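A measurement misleads when the treatment changes the link between a quantity and its signal. Coating fluorescein-labelled porous silica with the polymer PEG-PEI can dim it severalfold, possibly by trapping protons near the dye. Anyone estimating particles by brightness then finds too few, because the light per particle has changed. Any indirect measure is open to this kind of error.

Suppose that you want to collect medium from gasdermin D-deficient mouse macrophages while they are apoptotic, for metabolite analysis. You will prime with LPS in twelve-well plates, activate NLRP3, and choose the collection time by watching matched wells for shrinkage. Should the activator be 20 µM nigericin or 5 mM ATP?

An appearance again substitutes for the quantity wanted, and the treatment could uncouple them, though by a different mechanism.

| Role | Particles | Macrophages |
|---|---|---|
| Wanted | Amount | Apoptosis |
| Observed | Brightness | Shrinkage |
| Disturbance | Coating | Nigericin |
| Error | Undercount | Missed collection window |

Nigericin can give these cells a bloated, necrotic look while apoptotic caspases are working, probably an osmotic effect of the ionophore. This may not hold in every laboratory, so try both triggers once.

Prefer 5 mM ATP, allowing for its breakdown products in your analysis, and include an NLRP3-inhibited control. Image the matched wells every few minutes with a caspase-3/7 reporter and 0.1 µg/mL propidium iodide. The reporter alone also marks pyroptosis, so collect during the interval when shrunken cells are reporter-positive but still exclude propidium iodide.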